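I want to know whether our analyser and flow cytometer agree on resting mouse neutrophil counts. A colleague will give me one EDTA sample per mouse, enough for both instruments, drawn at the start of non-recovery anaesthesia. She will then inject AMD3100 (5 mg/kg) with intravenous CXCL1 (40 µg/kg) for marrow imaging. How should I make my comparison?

Anaesthesia can shift counts, but both instruments will read the same blood.

Two agents given together also catch my eye, since individually tolerated doses can be jointly harmful and cut an experiment short. This pair, injected simultaneously, can rapidly kill even wild-type mice, for no established reason. Findings differ among labs, so for her imaging your colleague should give AMD3100 first, add CXCL1 after 20 minutes, and check tolerance in a few animals.

To affect your answer, though, a death would have to alter or prevent a sample. Yours are all in the tube before either agent is given.

Go ahead with an ordinary paired comparison. Mix each sample, split it, and run both portions promptly, using counting beads on the cytometer. Plot each pair's difference against its mean, and include every mouse, whatever happens during imaging.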